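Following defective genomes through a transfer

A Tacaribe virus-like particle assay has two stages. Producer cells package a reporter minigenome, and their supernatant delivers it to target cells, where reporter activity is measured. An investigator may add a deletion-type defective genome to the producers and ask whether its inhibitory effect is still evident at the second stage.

The answer depends heavily on how the targets are prepared. Overexpressing nucleoprotein and polymerase in Huh7 targets brightens the signal but hides most of the inhibition, although less minigenome is present in the supernatant.

Run targets with and without these helpers. Check that the weaker, untransfected signal follows supernatant dilution and clearly exceeds background and carried-over reporter. Should it fail, try matching the producers' helper dose per unit area and titrating to the lowest useful amount. Whenever it passes, draw the conclusion from the untransfected cells.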